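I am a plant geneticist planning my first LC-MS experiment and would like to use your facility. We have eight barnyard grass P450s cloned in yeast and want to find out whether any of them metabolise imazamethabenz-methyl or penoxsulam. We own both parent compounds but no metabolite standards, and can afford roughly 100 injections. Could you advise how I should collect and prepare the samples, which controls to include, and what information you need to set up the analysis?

You can screen all eight within budget without metabolite standards, using high-resolution LC-MS to look for hydroxylation (+15.995) and demethylation (-14.016). This gives provisional identities and relative amounts. For imazamethabenz-methyl and its hydrolysed form, also request the aldehyde (+13.979) and carboxylic acid (+29.974). In day-long cultures, oxidation of the ring methyl might run through to the acid, leaving no detectable alcohol.

- Use yeast expressing a plant P450 reductase. Incubate 2 to 5 mL induced cultures with each herbicide separately at about 50 µM, keeping solvent below 1%, for 24 hours at 28°C with good aeration.
- Mix whole culture with an equal volume of cold acetonitrile, centrifuge hard and store the supernatant at -80°C. Submit about 200 µL for dilution and keep a spare aliquot.
- Run three independent transformants of each P450 and the empty vector with both herbicides, making 54 injections. Empty vector matters especially for imazamethabenz-methyl, because ordinary ester hydrolysis also loses 14.016.
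- Allow about 25 injections for herbicide in cell-free medium, yeast without herbicide, parent standards, blanks and, ideally, a known active P450 such as CYP81A12 with penoxsulam. Keep the remainder for a pilot, MS/MS of hits and retests.
- Before calling a P450 inactive toward either herbicide, retest it in microsomes with NADPH. Whole cells can miss activity, possibly through poor uptake.

For setup, please send both compounds' formulae, a little of each stock with its concentration and solvent, the strain and medium recipe, and a sample list. Mention any detergents, since they interfere with ionisation. Start with one empty-vector sample per herbicide, so that detection can be checked before you grow the full set.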